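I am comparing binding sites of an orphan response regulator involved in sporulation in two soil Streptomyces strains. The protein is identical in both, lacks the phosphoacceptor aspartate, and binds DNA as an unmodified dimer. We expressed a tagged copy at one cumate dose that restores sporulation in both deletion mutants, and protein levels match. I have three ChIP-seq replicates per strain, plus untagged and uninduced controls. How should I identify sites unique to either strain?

Apply identical peak criteria to the data you already have, such as enrichment above four and an irreproducible discovery rate below 0.05, using your controls to exclude artifacts.

A single dose can mislead when binding depends on phosphorylation, because the phosphorylated fraction may vary about fivefold between strains and mask sites in either. That calls for low and high induction with Phos-tag measurements. Your protein has no phosphoacceptor and binds unmodified, so matched abundance is a reasonable basis for comparison.

Pair corresponding regions through a genome alignment and label sites passing in both strains as shared. Compare enrichment at each locus, keeping promoter and non-promoter peaks apart. Before accepting an absence, lower the enrichment cutoff to catch borderline peaks, then look for missing genes or promoter changes. Use mutant transcriptomes to decide which bound genes are also regulated.

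Experience with these comparisons is mixed across laboratories, so verify that conserved sites give broadly similar enrichment in your strains. You can then report the candidates from your present design.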